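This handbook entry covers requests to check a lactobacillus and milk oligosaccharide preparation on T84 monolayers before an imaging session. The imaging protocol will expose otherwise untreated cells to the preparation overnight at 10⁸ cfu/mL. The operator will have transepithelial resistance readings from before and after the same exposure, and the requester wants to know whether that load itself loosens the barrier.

Inocula need titrating under challenge when the aim is protection, because L. rhamnosus with milk oligosaccharides stops protecting T84 cells against toxin A above 10⁷ cfu/mL. This request concerns only tolerance of a specified load, so toxin-free readings answer it.

1. Record baseline resistance, because inserts vary.
2. Apply the requested preparation without antibiotics, so the bacteria stay alive.
3. Run medium-only inserts alongside, to account for overnight drift.
4. Compare the percentage of baseline retained. If the treated inserts hold up as well as the controls, clear that load for imaging.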